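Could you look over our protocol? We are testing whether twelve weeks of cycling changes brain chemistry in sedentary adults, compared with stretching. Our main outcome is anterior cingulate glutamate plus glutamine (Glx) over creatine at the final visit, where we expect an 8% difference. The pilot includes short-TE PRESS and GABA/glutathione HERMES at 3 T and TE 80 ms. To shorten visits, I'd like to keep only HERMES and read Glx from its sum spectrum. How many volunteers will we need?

Keep PRESS in the same voxel as your primary measure, because dropping it would cost many volunteers. For 80% power at two-sided α = 0.05, each arm needs about 16 × (CV/d)², where CV is the between-person SD as a percentage of the mean and d is 8.

Reasonable planning CVs are 8% for PRESS, 14% for the GABA difference spectrum and 22% for the sum, giving 16, 49 and 121 per arm. Although the sum uses all transients without subtracting, its Glx tends to be the most variable in adults and may shift with linewidth. Moreover, neither HERMES estimate dependably reproduces the PRESS ordering of individuals, so a calibration factor from your pilot would not rescue it.

Experience varies between laboratories, so test this in the blinded pilot. Compare the three CVs, correlate each measure with linewidth and inspect frequency drift. Consider a replacement only if its consistency intraclass correlation with PRESS exceeds about 0.75. In the final comparison, adjust for linewidth and scanner, and keep the three estimates separate.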